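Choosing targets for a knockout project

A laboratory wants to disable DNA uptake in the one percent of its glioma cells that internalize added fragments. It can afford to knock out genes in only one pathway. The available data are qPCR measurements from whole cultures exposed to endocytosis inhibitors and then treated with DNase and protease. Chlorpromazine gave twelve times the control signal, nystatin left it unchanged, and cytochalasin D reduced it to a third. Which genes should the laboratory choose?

Such data arise by pooling DNA from every cell in the tube. An inhibitor can block uptake only in the rare competent cells, but it can damage the membrane of any cell. DNA admitted through damage may survive surface digestion and raise the signal roughly five- to thirtyfold. The treated-to-control ratio can be modeled as

R ≈ r + kd/f.

Here r is the proportion of true uptake remaining, f is the competent fraction, d is the newly leaky fraction, and k is the DNA content of a leaky cell relative to a competent one. If f = 0.01 and k = 1, a twelvefold rise is compatible with complete inhibition plus 12% leakage. An unchanged signal is compatible with complete inhibition plus 1% leakage. Neither result excludes any gene, so the laboratory should proceed as follows.

1. Determine f with fluorescent DNA after protease stripping, and verify by confocal microscopy that the label is inside.
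2. Titrate several inhibitors per pathway, retaining nystatin and cytochalasin D. Use the glioma cells themselves, because the damaging drugs differ between cell types.
3. Count and inspect DNA-positive cells at every dose. A growing positive fraction or fluorescence in unrelated channels suggests damage.
4. Estimate d with an impermeant dye present during DNA exposure, and k from probe brightness. Accept only doses where kd/f is well below the decrease of interest. This is the decisive step: detecting a halving here, with k = 1, requires leakage well below 0.5%.
5. At accepted doses, apply DNase followed by proteinase K, and quantify the fragment against a genomic reference. If leakage persists, sort intact cells first or substitute another drug.
6. Compare qPCR with the counts, since binding and entry can diverge.
7. Choose genes from a pathway only after independent inhibitors reproducibly reduce internalized DNA.

The damage explanation rests mainly on limited cytology. The model, dye check and sorting are reasoned precautions, so check whether excluding dye-positive cells actually removes the excess signal.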